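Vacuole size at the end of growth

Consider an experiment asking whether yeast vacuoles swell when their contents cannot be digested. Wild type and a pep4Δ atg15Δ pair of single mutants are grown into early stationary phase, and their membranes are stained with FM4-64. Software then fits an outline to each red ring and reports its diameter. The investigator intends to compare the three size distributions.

A red outline represents the vacuole only after dye has arrived from the cell surface by way of endosomes. Allow about 3 hours for this in early stationary wild type, although 30 minutes serves in log phase. Both mutants deliver dye more slowly still, often incompletely at 3 hours. With one shared chase, the software may measure vacuoles in one strain and endosomes or cell perimeters in another.

The chase must therefore be established strain by strain. Pulse for 5 minutes with 2 µM dye, wash, and chase at 30 °C, using the culture's own spent medium throughout. Inspect samples at 3, 4 and 5 hours, and select the first time at which rims reliably coincide with vacuoles in transmitted light. Start slower strains earlier so that all are imaged at one age, and include wild type at the longest chase.

These times are working values with slender support, and extra waiting may not clear the mutants. In that event, size their vacuoles by independent means and state what share of cells labelled incompletely.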